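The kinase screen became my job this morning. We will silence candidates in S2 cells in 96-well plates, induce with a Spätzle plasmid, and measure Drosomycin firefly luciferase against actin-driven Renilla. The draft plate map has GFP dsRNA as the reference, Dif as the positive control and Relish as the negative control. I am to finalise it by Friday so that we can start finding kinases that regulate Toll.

This map could make good plates look like failures. In Spätzle-stimulated S2 cells, I should expect Relish knockdown to remove most Drosomycin induction, just as Dorsal knockdown does, while Dif knockdown leaves most of it. Both controls would appear to run backwards.

The essential change is to replace Relish with Kenny or Imd, which this response does not need. MyD88 will replace Dif as the blocking control.

Because findings vary between labs, a pilot plate comes first. It will cover MyD88, Dorsal, Dif, Relish, PGRP-LC, Imd, Tab2 and Kenny, plus GFP with and without Spätzle. I will cotransfect dsRNAs and plasmids and lyse after about two days. I will divide each firefly/Renilla ratio by the induced GFP ratio and multiply by 100, treating the uninduced value as complete loss.

An inactive dsRNA would also spare the signal, so the Imd-side dsRNAs must suppress Attacin A luciferase after a four-hour exposure to heat-killed E. coli. If they pass and leave the Spätzle response intact, low Relish wells are no reason to reject a plate. If the upstream knockdowns lower it too, I will look for stray Imd stimulation.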